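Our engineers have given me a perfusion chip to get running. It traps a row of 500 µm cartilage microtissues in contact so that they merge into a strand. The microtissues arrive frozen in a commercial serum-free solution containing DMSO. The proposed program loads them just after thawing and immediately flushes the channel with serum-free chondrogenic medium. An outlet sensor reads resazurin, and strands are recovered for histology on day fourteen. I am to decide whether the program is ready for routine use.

That first flush amounts to direct dilution, which can kill a microtissue's outer cells. Along a strand, those cells form every connection, and I could end up with a string of beads divided by enduring glycosaminoglycan-poor bands. The proposed cause is a sudden fall in the osmotic pressure exerted by proteins. I do not know what our commercial solution contains, but material frozen in serum-free products can also benefit from gradual washing.

I will do the exchanges in a tube before loading, so that DMSO goes while plenty of protein is present:

1. Warm the solutions and thaw the vial at 37 °C.
2. Wash its 1 mL in 10 mL of DMSO-free medium made with 90% serum.
3. Leave the microtissues for five minutes in 50% serum.
4. Transfer them to 10% serum for five more.
5. Wash and resuspend them in serum-free chondrogenic medium, then load the chip.

If serum is forbidden, human serum albumin at 2.25, 1.25 and 0.25 mg/mL is a possible substitute. That is far less protein, so I would have to validate it separately.

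The sensor cannot approve the program for me. Resazurin may read low in living, recently thawed tissue, and no bulk measure locates damage. Assuming evenly distributed cells, an entirely dead 10 µm coat leaves (1 − 10/250)³, or 88%, of each sphere alive.

Since the supporting work is scant and the mechanism uncertain, I will run three channels with washed, directly flushed and never-frozen microtissues. All will use five-day material from one donor at 2% oxygen, because older tissue fuses less well and 20% oxygen also lightens the joints. Spare microtissues will go for confocal live/dead imaging alongside an ethanol-killed control. I will base my decision on those images, the day-fourteen interfaces and the Alcian blue-positive area fraction.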